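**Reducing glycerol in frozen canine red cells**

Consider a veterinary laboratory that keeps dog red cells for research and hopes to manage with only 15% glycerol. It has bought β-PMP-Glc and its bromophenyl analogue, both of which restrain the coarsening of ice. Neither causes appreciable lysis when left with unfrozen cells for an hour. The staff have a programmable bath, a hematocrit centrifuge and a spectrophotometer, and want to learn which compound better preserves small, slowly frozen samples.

The natural first attempt is to add equal concentrations to chilled cells and freeze without delay. Such handling can reverse an additive's effect. With 110 mM β-PMP-Glc, recovery can finish 10–20 percentage points beneath that with glycerol alone, although 5–10 minutes at room temperature beforehand yields a comparable improvement. Tolerance in unfrozen cells reveals nothing about this.

Begin instead with 10 minutes on the bench, offsetting start times to equalize contact. Because the timing is known for only one compound and may differ in dogs, test each additive after 0, 5, 10 and 30 minutes at both room temperature and 0°C. Pair every condition with glycerol alone.

Vary the doses separately, around 110 mM for β-PMP-Glc and 25–35 mM for the analogue. Do not interpolate from zero, since half an effective dose may be harmful.

Seed ice at −5°C, wait five minutes, cool at 1°C/min to −50°C, and store at −80°C. After a 37°C thaw, choose the condition that most reduces hemolysis relative to its control, provided methemoglobin remains low.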